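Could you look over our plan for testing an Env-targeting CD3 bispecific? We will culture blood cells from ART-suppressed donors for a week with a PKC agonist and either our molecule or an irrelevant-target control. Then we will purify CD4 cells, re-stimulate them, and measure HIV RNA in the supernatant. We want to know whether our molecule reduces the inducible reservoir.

Add vehicle and agonist-only arms for every donor. The agonist itself can lower the later RNA response, so your two arms could look alike even if the molecule works.

Run replicates of vehicle (V), agonist (A), agonist plus control (C), and agonist plus active molecule (T), with matched bispecific concentrations and antiretrovirals throughout. After seven days, re-stimulate equal numbers of viable CD4 cells from all four for three days.

Calculate A/V first, and flag donors whose drop exceeds replicate variation, using a rule fixed before you see T. Confirm that C/A is near one and that C is well above the quantification limit. Then calculate percentage reduction as 100 × (1 − T/C) from medians, and compare the replicates with a rank test.

A null result in a flagged donor is inconclusive about killing. Report everyone, pooled and grouped by flag. Recruit as though about half might be flagged, although the evidence is thin and your own A/V values should guide you. Even a clear RNA reduction does not prove that cells died.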